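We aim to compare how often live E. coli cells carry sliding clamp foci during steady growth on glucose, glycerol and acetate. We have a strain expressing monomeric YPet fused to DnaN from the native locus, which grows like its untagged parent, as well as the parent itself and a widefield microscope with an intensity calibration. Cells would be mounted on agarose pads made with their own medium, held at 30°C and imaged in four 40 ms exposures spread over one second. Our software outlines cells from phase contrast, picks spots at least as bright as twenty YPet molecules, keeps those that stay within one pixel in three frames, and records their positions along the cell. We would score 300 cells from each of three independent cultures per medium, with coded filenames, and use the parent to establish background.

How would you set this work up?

The twenty-molecule threshold was the first thing I questioned, because a cutoff near the true focus brightness could turn small differences between media into apparent differences in frequency. Twenty YPet molecules correspond to ten clamp dimers, however, and clamps accumulate behind forks. With one loaded every second or two and each remaining for a minute or so, I would expect dozens of dimers per focus, or perhaps 50 to 100 fluorophores. That is a rough figure, but it leaves room for some immature YPet and imperfect focus. Sites just starting or finishing replication may be missed, though these intervals should occupy little of the cycle.

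The persistence rule also looks reasonable. Free clamps travel hundreds of nanometres or more during a 40 ms exposure and blur into the background, whereas DNA-bound clusters move only some tens of nanometres in a second, generally less than a typical pixel. Requiring three frames of four allows for an occasional miss, and 160 ms of total illumination should cause little bleaching at the intensity needed for such bright spots.

The parent measures autofluorescence but not the diffuse tagged pool. Still, a few hundred free molecules spread over a cell put only a few tens within a spot-sized area, and that smooth signal is unlikely to produce a stationary peak. Sister forks may merge into one spot, which affects fork counts but not whether a cell has a focus. Pads made with each culture's own medium avoid a nutrient shift, and normal growth argues against serious interference from the tag.

I would set it up as you describe. Three hundred cells give each culture's fraction a standard error of at most three percentage points, so comparing the three culture-level values per medium should resolve differences of around fifteen points, including the drop I would tentatively expect on acetate.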